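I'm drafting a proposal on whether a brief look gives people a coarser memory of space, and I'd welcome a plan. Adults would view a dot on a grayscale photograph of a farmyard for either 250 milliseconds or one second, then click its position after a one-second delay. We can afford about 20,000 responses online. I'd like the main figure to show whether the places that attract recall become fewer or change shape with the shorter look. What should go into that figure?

The figure should hold two density maps, one per viewing time. The obvious alternative is to fit the same number of attracting points in both conditions, but that fixes the very quantity you expect to change. Adding points is a poor remedy, because recall on natural scenes gathers in graded regions that even 20 prototypes fail to capture well.

Obtain the maps by serial reproduction, in which each person's answer is the next person's stimulus.

1. Set up about 500 chains per viewing time, with uniformly random starting dots. Keep every chain in one condition throughout.

2. Display the photograph and dot for the assigned time, wait one second, and collect the click with the photograph at a randomly shifted screen location.

3. Forward the clicked position, in image coordinates, to a participant new to that chain. A participant may contribute once to each of many chains.

4. Continue for about 20 iterations. At roughly 10,000 responses per condition, this fits your budget. Check separately in each condition that the distribution has ceased to change.

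5. Smooth both sets of final positions with the same Gaussian kernel, 0.04 of image size, using equal numbers of chains.

6. Compare the regions by position, strength and elongation.

Expect a simpler map from the brief look, since viewing for 200 to 300 milliseconds has that effect. Keep image quality identical, because noise or low contrast also alters the map and would confound your comparison. There is little to gain from adding a two-second delay condition, as that doubling changes little.

Take most care over step 5. Peak counts vary with smoothing and sample size, so unequal treatment could create a difference by itself, and even matched counts are not validated numbers of attractors. Label any count with its viewing time and kernel width, and build the proposal around the two maps shown side by side on a common scale.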